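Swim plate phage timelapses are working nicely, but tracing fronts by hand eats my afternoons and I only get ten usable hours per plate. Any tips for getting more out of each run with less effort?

I'd automate the tracing first, since that also pays off on movies you already have. In Fiji or scikit-image, subtract an early frame (or the previous one to isolate the moving front), blur lightly, threshold and keep the outline of the largest region. Export front radius against angle for each frame, which gives you both speed and sector width. Check it against a few hand tracings, then batch the rest and skim the overlays. If you only need speed, reslice along a radius and measure the kymograph's slope. For fronts too faint to threshold, train ilastik on a handful of frames.

If your ten hours end when the front hits the wall, give it more room. Inoculating near the edge of a 15 cm dish roughly triples the runway compared with the centre of a 9 cm one. To see how sectors end, run about two days from the corner of a 24 cm plate, since leftover attractant can draw even widening flanks back together. Cooler incubation or slightly stiffer agar also buys time, but changes the phage and host balance, so keep those runs separate. If fogging or drying ends the run instead, seal the plate and keep its lid slightly warmer than the agar.

Lock focus, exposure and plate position so one script works every time, and image several plates together every five to ten minutes overnight. A printed inoculation template under the dish makes replicates much easier to align.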